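Dear colleague,

The air in an anaerobic chamber holds only a few percent hydrogen. Stain a gel for hydrogenase enzymes there, and a major complex can remain invisible, as though it had never assembled. Under pure hydrogen it appears, probably because some forms need more gas than others to become active.

The wider point is that conditions good enough to reveal some members of a family can leave others blank, and the blank looks just like absence. I thought of this on reading your plan.

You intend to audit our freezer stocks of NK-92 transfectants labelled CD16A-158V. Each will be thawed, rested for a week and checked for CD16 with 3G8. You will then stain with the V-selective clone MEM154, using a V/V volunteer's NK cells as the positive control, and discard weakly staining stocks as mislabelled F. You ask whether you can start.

Your volunteer's cells correspond to the bands that show up even in chamber gas. The transfectants, with perhaps a tenth to a hundredth of their CD16 staining, may be the bands that vanish. I expect that you would throw away correctly labelled stocks. The comparison fails at the remedy, however, since the gel can be given more hydrogen, whereas extra antibody cannot give a cell more receptor.

Please discard nothing on this evidence. Genuine 158V transfectants can be convincingly 3G8-positive yet weak with MEM154, probably because of their low receptor density, however well the volunteer's cells stain. Keep the 3G8 step, but decide identity by sequencing cDNA from each stock over residues 48 and 158. Add parental cells to account for endogenous FCGR3A, and omit reverse transcriptase from one reaction. Any stock that reads V keeps its label, however faint its staining.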